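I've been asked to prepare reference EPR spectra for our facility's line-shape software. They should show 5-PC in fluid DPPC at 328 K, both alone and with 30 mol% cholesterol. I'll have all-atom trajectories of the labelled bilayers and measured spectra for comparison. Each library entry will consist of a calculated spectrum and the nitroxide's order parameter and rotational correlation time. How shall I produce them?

Every quantity in these entries belongs to the nitroxide. That settles which motion I need, because the nitroxide is what generates the spectrum.

I would have more to do if an entry claimed that DPPC itself slows. In simulations of the fluid bilayer, cholesterol makes this probe about twice as slow, yet strongly orders the host's carbon 5 with little change in its effective time. Results differ between labs, so such a claim would need a check on our own system, comparing matched probe and host axes. The library makes no such claim, and substituting the host's shorter time would give me the wrong spectrum.

First, I'll confirm that both sets of trajectories are equilibrated at 328 K. Twelve probes followed for 100 ns each is workable, provided the line shape converges.

Second, I'll take the cross product of each nitroxide's two N–C bonds in every frame and normalise it to get the axis u.

Third, I'll calculate C(t) = ⟨P2(u(0)·u(t))⟩, with P2(x) = (3x² − 1)/2, averaging over probes and time origins. If the curve hasn't flattened, I'll extend the run.

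Fourth, I'll fit C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². The entry gets S as its order and wτ1 + (1 − w)τ2 as its effective time, with uncertainties from independent runs.

Fifth, I'll predict the spectra from the probe trajectories and check that adding more trajectory no longer alters them.

Last, I'll overlay the measured spectra. Order and time both contribute to broadening, so I'll compare the whole line shape and won't treat width alone as confirmation of the time.

Whatever makes the probe slower with cholesterol, that slower motion belongs in its spectrum. I'll use the probe's times as they are, with no host correction.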